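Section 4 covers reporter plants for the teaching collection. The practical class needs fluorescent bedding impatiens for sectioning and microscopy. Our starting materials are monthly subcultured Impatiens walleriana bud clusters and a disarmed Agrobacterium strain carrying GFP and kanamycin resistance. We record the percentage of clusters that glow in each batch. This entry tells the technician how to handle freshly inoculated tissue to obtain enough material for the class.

1. Remove the suspension, since surplus liquid encourages overgrowth.
2. Arrange ten clusters per 100 mm dish on filter paper with about 40 µL of inoculation medium and no agar. Such dryness restrains bacteria for up to ten days.
3. Incubate for six days in darkness at 24°C, watching for shriveling. This wait matters most, because the usual two or three days transform hardly any clusters.
4. Move to selection to recover transformed shoots.
5. Test shorter and longer periods for unfamiliar cultivars, because this schedule has narrow support.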